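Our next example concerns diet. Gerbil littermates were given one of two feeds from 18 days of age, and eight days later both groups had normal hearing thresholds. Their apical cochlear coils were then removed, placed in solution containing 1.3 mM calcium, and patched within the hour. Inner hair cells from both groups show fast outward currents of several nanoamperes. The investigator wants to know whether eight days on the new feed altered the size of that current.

Ask yourselves where the cells spent those eight days. In ordinary culture medium, millimolar calcium would have closed most resting transducer channels, so BK current would vanish around day 5 and the immature inward rectifier would return. We would then want 40 µM calcium. But these cells were inside hearing animals, with their bundles in endolymph, and one hour in the bath is too short for regression. So proceed normally. Measure current near −25 mV, 0.7–1 ms after stepping from −84 mV, average by animal, and compare the feeds.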